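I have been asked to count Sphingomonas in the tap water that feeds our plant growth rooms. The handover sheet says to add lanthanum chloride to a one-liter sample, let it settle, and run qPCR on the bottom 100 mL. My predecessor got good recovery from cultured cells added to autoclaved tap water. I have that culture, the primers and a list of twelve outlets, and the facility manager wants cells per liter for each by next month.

The recovery I inherited belongs to autoclaved water, and my samples will come straight from the outlets. In fresh tap water, lanthanum alone can fail to concentrate bacteria at all, so I could report low counts while pouring most of the cells away.

The change that matters most is adding bicarbonate before the lanthanum. Too little alkalinity is the likely cause, though that is unproven. Adjusting pH between 7 and 9 does not help, and I cannot assume that doses below 10 mM will do.

For each liter, I will work in this order:

1. I will dissolve 1.68 g of sodium bicarbonate, giving 20 mM.
2. I will add 2 mL of 100 mM lanthanum chloride, giving 0.2 mM.
3. I will mix for 20 minutes and allow 60 minutes of settling.
4. I will gently remove the upper 900 mL and save an aliquot.
5. I will homogenize the remaining floc phase before sampling it.

The evidence for this recipe is thin, so I will first spike non-autoclaved outlet water with Sphingomonas and run replicates at 0, 10 and 20 mM added bicarbonate. Visible flocs do not prove capture. I need the target DNA concentration, C, and the volume, V, of both phases:

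Efficiency (%) = 100 × C_floc × V_floc / (C_floc × V_floc + C_supernatant × V_supernatant)

Since I keep a tenth of the volume, about 10% means failure, and my goal is above 60%. If either phase is negative, efficiency is undetermined, and I will repeat with around 10⁶-10⁷ CFU per liter.

Capture depends on the species, so I cannot borrow another organism's correction factor. To report cells per liter, I also need overall recovery against a directly extracted spike, including one near the level I expect at the outlets. If capture stays poor, I will switch to membrane filtration.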